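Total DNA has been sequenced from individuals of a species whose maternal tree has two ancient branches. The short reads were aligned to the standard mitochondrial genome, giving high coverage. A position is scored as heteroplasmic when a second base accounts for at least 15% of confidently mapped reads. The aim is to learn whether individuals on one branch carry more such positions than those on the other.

An allele fraction is calculated only from reads that survive alignment, and survival depends on resemblance to the reference.

Suppose a position is covered by M mitochondrial reads and N reads from nuclear copies carrying another base. If proportions a and b survive, the nuclear share is

f = bN / (aM + bN).

This reaches 0.15 when aM falls to about 5.7 times bN. Where a sample differs sharply from the reference, a can collapse while b does not. One divergent stretch is enough, however low the average divergence. Deeper sequencing multiplies M and N equally, leaving f unchanged, and stricter mapping quality cannot restore lost reads. This mechanism is plausible but untested, and the evidence for inflation comes from one pipeline using mitochondrial-only references.

Expect, then, more apparent heteroplasmy on the branch farther from the reference. The remedy is to keep a high for everyone by giving each branch its own reference.

1. Assign lineages from a coding-region tree built with the first mapping. Exclude nobody for mixed sites yet, since high counts may only reflect distance.
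2. Select a complete reference near each lineage's root, avoiding gaps, nonsense variants, many private mutations and clustered reversions.
3. Map every sample to each reference separately with identical settings. Keep deduplicated, properly paired primary alignments above mapping quality 30, with minimum base quality 20, depth five and minor fraction 0.15.
4. Count mixed and missing coding positions, and compare references within each lineage by a rank test. If each does worse on the other's reference, that indicates bias.
5. Compare lineages using only matched alignments.
6. For consensus quality control, exclude samples with either count above Q3 + 1.5 × (Q3 − Q1), where Q1 and Q3 are the lower and upper quartiles. Pool lineages only if their distributions agree, and report heteroplasmy before and after exclusion.

Remapping does not remove N, so surviving calls may still be nuclear copies, or contamination. A vanished gap suggests an artifact without proving equal true heteroplasmy.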